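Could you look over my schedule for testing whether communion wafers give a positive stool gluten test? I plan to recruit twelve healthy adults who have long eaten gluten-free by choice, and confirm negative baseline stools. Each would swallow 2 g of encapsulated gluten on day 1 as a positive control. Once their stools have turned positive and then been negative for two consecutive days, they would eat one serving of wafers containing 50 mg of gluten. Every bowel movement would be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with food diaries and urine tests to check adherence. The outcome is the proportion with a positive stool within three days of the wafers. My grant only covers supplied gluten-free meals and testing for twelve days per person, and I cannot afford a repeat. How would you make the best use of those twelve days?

The control dose is forty times the wafer dose, and that makes the order a problem. After 2 g, I would expect stools to turn positive in a day or two and stay positive for several days, sometimes a week. Add two negative days and a day for ELISA results, and someone whose last positive stool comes on day 7 cannot eat the wafers until about day 11. Their observation window then overruns your funding. You would preferentially lose people with slow transit, and with twelve volunteers, each loss is about eight percent of the study.

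Even those who finish could be hard to interpret. If just two or three percent of the control dose lingered in the colon, it would match the entire wafer serving. Two negative days make that less likely, but they may represent only one or two stools, and a fading signal can wander around the cutoff. Your wafer signal may well sit near that same cutoff.

Patchy peptide distribution worries me little, because you homogenise every stool and test in duplicate. Background gluten matters more. People who avoid it by choice may be relaxed about traces, and urine tests can miss small exposures. Even half a kilogram of products at the gluten-free limit of 20 parts per million supplies 10 mg, a fifth of your test dose, so build the supplied meals from naturally gluten-free foods.

The positive control is still worth having, since it shows that someone who stays negative after wafers can produce a detectable signal. But it does that equally well at the end, when you no longer have to pay for it to clear. Any residue from 50 mg should be small beside the response to 2 g, and anyone positive after wafers has already shown detectable excretion.

I am confident you should reverse the order. Use days 1 to 4 for supplied meals and baseline stools, requiring negatives at the end of that period. Give the wafers on the morning of day 5 and count positives over the next 72 hours, leaving day 8 to record late arrivals separately. Then give the capsules on day 9 and collect through day 12.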